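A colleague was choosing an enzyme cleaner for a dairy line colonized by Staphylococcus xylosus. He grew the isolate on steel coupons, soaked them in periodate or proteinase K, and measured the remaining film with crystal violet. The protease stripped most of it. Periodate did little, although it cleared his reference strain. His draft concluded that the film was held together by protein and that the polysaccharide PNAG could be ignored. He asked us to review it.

The draft supports only "protein contributes; PNAG undetermined, possibly mixed". In S. epidermidis, films that need PNAG can survive periodate, probably because oxidation leaves the polymer backbone uncut. Some also detach with protease. Clearing a reference strain does not show that periodate would clear every PNAG-dependent film.

He should treat fresh, washed coupons with dispersin B, which cleaves PNAG, at 20 µg/ml for 30 minutes at 30°C. Parallel coupons should receive proteinase K, periodate and matched buffers. Removal is 100 × (1 − treated/control), using blank-corrected absorbances, and should be judged against replicate scatter and known PNAG-dependent and PNAG-independent films.

If both enzymes strip the steel, the matrix is mixed and the cleaner has two possible targets. Protease sensitivity alone, with a negative anti-PNAG dot blot, would support his draft.

Periodate resistance varies between labs, and some never see it, so it may not apply to this species on steel. He can check by looking for blot-positive films that survive periodate but yield to dispersin B.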